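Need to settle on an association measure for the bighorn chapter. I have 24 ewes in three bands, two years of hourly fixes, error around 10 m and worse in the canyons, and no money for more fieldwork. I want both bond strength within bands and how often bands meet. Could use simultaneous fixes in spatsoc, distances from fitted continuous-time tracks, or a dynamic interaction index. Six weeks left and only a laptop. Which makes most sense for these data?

I'd use simultaneous fixes in spatsoc. It answers both questions, runs easily on a laptop and should leave you most of the six weeks for writing.

- Remove impossible jumps and poor fixes, then tabulate fix success by ewe. Filter lightly, or you'll lose the canyons.
- Match times with group_times at about five minutes, then use group_pts at 50 m. That is comfortably above your usual error and a reasonable start for a sheep group. Repeat at 30 and 100 m. Groups form by chaining neighbours, so members can be farther apart than the cutoff.
- For bond strength, calculate the simple ratio index using only hours when both ewes have a fix. Check that denominator yourself, since otherwise a missed canyon fix can count as time apart.
- For meetings, find hours when ewes from different bands are within 100 m, checking 200 m too. Merge consecutive hours into one event per pair of bands, allowing gaps of two or three hours. Report events per month of joint monitoring as a minimum, because brief meetings and uncollared ewes are missed.

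Split the results by season, especially lambing, and bootstrap by week for intervals. To test for preferred partners, shuffle identities among daily tracks within each band and day. With only three pairs of bands, keep the meeting results descriptive.

Continuous-time tracks would be more useful if the collars fixed at different times. They can suggest missed meetings between bands, though positions between hourly fixes are uncertain. They can also understate bonds, because smoothing each ewe separately can pull true companions apart, mainly at cutoffs near the GPS error. If you try them, check each pair against its raw rate and keep the raw fixes for bond strength. A dynamic interaction index is better for asking whether ewes coordinate their speed and direction, which is a different question from time together.

Run one month through first. If nearly every pair within a band scores close to one, use nearest-neighbour frequency from edge_nn to look for finer preferences, bearing in mind that GPS error will scramble neighbours at similar distances.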